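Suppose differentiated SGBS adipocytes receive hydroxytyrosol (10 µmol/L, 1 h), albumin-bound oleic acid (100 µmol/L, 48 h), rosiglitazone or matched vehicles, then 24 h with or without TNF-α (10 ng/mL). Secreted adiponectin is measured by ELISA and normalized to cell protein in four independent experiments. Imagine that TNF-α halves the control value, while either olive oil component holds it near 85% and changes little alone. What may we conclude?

A fall in secreted adiponectin could reflect lost or injured cells, so it is worth asking whether survival could explain this pattern. TNF-α would have to disable about half the adipocytes within a day, and both compounds would have to prevent most of that damage. However, 10 ng/mL for 24 h is a standard inflammatory stimulus that human adipocytes generally tolerate, and it represses adiponectin expression. Hydroxytyrosol at 10 µmol/L and albumin-bound oleate at 100 µmol/L are also mild exposures. Normalizing to cell protein largely corrects for detached cells, and the near-normal secretion with either compound alone argues against their being toxic. Altered survival is therefore an unlikely explanation.

The recovery from 50% to about 85% of control means that roughly 70% of the loss is prevented. Because neither compound does much alone, this is not simply higher basal secretion masking the decline. Provided the effect is consistent across the four experiments, we may conclude that hydroxytyrosol and oleic acid each substantially attenuate TNF-α-induced suppression of adiponectin secretion in SGBS adipocytes.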